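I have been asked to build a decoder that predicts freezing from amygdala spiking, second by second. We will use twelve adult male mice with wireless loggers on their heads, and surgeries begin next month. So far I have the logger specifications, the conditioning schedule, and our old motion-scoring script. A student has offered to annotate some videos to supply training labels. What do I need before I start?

I should first pilot whether these mice can be labeled at all. Loggers can make even grown males park their heads on the floor or wall. Neither the student nor the script could tell that from freezing, so my decoder might learn rest. With little evidence on tolerable weights, I'll compare session-long side views of habituated, unconditioned mice with and without loggers. Propping or extra stillness means trying lighter hardware or a counterbalanced tether, then refilming. Failing that, freezing must come from separate mice without devices, and I'll analyze tone responses instead of decoding bouts.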